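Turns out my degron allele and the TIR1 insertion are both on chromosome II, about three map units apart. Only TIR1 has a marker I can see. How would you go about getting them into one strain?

I'd cross them and screen for a recombinant, using the marker for TIR1 and PCR for the degron. Three map units is very workable: about 3% of the TIR1 chromosomes from a double heterozygote will also carry the degron. Assuming your marker is dominant, such as a fluorescent reporter, I'd do it this way:

- Cross TIR1 males to degron hermaphrodites and pick marked F1 males, which carry the two alleles on opposite homologs.
- Mate those males to N2 hermaphrodites. Every marked offspring has a paternal TIR1 chromosome and a wild-type maternal one, so any that also carries the degron is a recombinant.
- Single about 150 marked L4 hermaphrodites, let them lay for a day or two, then lyse the mothers and PCR for the degron. You should get four or five positives, with about a 99% chance of at least one.
- From two independent positives, single 12 to 16 marked offspring each. The alleles now travel together, so about a third will be double homozygotes. Keep plates where all the progeny are marked, and confirm both loci by PCR.

To save reactions, pool aliquots of five lysates, then retest individuals from positive pools. Use one primer inside the tag and one in your gene, so the wild-type allele can't compete and you won't amplify any degron in the TIR1 construct. Switch to flanking primers to check homozygosity. Allow about three weeks.

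If the marker is recessive, let the F1 hermaphrodites self and screen marked F2s instead. These are TIR1 homozygotes, and about 6% will carry the degron.

If an equivalent TIR1 insertion is available on another chromosome, using it makes this an ordinary cross, so check the CGC first. Injecting your degron CRISPR reagents into the TIR1 strain is also sensible if they worked efficiently before.

Before freezing the finished lines, confirm depletion on auxin and check for phenotypes without it, since TIR1 can cause some basal degradation.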